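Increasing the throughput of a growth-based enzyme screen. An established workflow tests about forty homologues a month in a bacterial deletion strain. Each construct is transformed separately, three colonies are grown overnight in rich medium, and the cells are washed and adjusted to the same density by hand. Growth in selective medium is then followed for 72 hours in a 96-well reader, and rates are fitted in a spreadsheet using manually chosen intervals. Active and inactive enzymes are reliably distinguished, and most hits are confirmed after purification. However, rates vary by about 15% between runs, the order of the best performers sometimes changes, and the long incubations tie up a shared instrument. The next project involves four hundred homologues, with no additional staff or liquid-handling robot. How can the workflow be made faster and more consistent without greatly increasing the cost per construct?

The best approach is to screen all four hundred in a simple first pass outside the reader, then measure careful growth curves for only the best forty or so. The assay already identifies active enzymes reliably, so precision is needed mainly for ranking.

Move everything into 96-well format with a multichannel pipette. Transform 10 to 20 µL aliquots from one batch of competent cells, spot on antibiotic agar, and store arrayed glycerol stocks. Grow precultures to saturation in defined medium with a limiting amount of the nutrient that rescues the deletion, then dilute about 1:200 into selective medium. This evens out densities and minimises carryover, replacing washing and manual adjustment. Check that empty vector still fails to grow.

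Run the first pass in duplicate, which takes about ten plates including controls. Use a humidified shaking incubator and read each plate briefly three or four times a day. Every plate should carry blanks, empty vector, and the same weak and strong references, with duplicates in different positions. Retest the leaders from three independent colonies on two separate days, stopping once they plateau, and sequence only these plasmids.

For consistency, prepare one batch of medium stocks and express rates relative to the strong reference on each plate. Replace manual intervals with a script that subtracts blanks and fits log OD over a fixed density range, such as 0.03 to 0.2. Treat differences smaller than the variation between days as ties. If the best enzymes cluster near the wild-type rate, lower their expression so that activity limits growth again.

Validate the shortcuts on forty previously tested constructs first. With plasmids in hand, two to three months is a reasonable target for the full screen.

If larger screens will follow, consider pooled competition with amplicon sequencing at several time points. It needs less handling, but cross-feeding can rescue inactive clones, so hits still need individual confirmation.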